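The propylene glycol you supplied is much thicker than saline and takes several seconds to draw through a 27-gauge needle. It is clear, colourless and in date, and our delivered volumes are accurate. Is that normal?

Yes, that's normal. Propylene glycol is roughly 40 to 60 times as viscous as saline at room temperature, so it draws slowly through a 27-gauge needle. As yours is clear, in date and delivering accurate volumes, you can carry on using it.

If you'd like to speed things up, draw with a 21- or 23-gauge needle, then switch to the 27-gauge and prime it before setting the volume. Warming the closed vial in your hand also thins it noticeably. A Luer-lock syringe is useful because it keeps the needle from popping off under the extra pressure.

Keep the bottle tightly capped between uses, since it absorbs moisture from the air.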